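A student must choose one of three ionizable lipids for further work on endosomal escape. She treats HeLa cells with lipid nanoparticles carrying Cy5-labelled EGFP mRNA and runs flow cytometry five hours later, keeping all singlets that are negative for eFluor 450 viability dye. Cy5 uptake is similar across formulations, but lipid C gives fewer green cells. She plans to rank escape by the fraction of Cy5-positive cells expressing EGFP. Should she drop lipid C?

**1. Which detail puts the ranking in doubt?**

Her only viability check is an amine-reactive dye. Within hours, these particles can produce damaged cells with low forward scatter, nearly normal uptake and almost no expression. The dye may miss about half, so toxicity can resemble poor escape. Evidence for this gap covers only HeLa with eFluor 450 at 1:2,500, so she should test her own conditions.

**2. What must precede the decision?**

She should back-gate Cy5-positive, EGFP-negative cells onto scatter for each lipid. She should also stain unfixed aliquots with propidium iodide and Annexin V in calcium-containing buffer, using parallel wells with non-fluorescent particles if colours clash. Low-scatter, stain-positive cells count as damaged. She can then compare expression among main-population, stain-negative cells, reporting damage alongside it.

**3. How distorted could a score be?**

If d is the damaged fraction of singlets and e is the fraction the dye removes, damaged cells occupy (d − e)/(1 − e) of her live gate. Supposing d = 0.30 and e = 0.15, the score falls about 18% below its true value, enough to reorder close candidates.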